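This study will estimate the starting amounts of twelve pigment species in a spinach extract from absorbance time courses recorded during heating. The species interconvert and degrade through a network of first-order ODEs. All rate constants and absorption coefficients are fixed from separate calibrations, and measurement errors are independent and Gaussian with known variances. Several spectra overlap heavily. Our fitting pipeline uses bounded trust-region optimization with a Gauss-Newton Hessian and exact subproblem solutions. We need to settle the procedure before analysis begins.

The only unknowns are initial amounts in a linear ODE system, so the predicted absorbances are linear in every fitted parameter. The negative log-likelihood is therefore a convex quadratic, and the Gauss-Newton matrix is its true Hessian.

Exact subproblem solutions become a concern when curvature is only approximated, as when rate constants are fitted. They then tend to reach the best fit less often per gradient evaluation than steps limited to the span of the gradient and Newton direction, apparently because they act on more of the approximation's error. Our matrix contains no such error, so we will retain the existing solver.

We will simulate a unit amount of each species, divide the resulting absorbances by their measurement standard deviations and assemble these columns into J. With standardized residuals r, we will supply gradient Jᵀr and Hessian JᵀJ, keeping amounts nonnegative. We will verify that several starts reach the same objective value and report profile likelihood intervals, which spectral overlap may widen.

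If rate constants are later freed, we will compare both solvers ourselves, since findings on their relative merit differ.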